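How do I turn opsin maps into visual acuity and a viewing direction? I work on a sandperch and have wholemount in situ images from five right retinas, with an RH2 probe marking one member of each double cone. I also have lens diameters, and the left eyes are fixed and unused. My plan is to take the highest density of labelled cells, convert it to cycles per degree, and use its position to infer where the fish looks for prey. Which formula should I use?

Get the peak from your unhybridized left retinas first. Hybridization apparently removes cones unevenly, which could lower your acuity estimate and shift the viewing direction. Evidence is limited, so compare both eyes regionally. Use the label to confirm one positive member per intact pair throughout, then map pairs by morphology in the left wholemounts. Treating each pair as one sampling unit in a square array, the limit is (πf/180) × √D/2 cycles per degree, with focal length f about 2.55 lens radii, in mm, and D the peak pairs per mm². Project that peak through the lens centre for direction.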